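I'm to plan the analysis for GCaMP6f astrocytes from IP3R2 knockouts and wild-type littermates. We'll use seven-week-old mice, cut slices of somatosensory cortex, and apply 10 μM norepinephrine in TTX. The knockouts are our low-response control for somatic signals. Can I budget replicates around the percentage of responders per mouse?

Neuronal firing needn't worry me, since TTX blocks it.

I am, though, equating the loss of one receptor subtype with the loss of a response. That fails wherever another route can carry enough signal to cross threshold. In the ventral tegmental area, most knockout somata can still give a plateau about a third as high as wild-type oscillations, probably through other IP3 receptors. There I'd compare size and shape, after checking that our wild types respond, because labs disagree even on that.

But these are cortical somata, which the deletion largely silences. Counting should separate the genotypes, and the littermates will show the normal response in our hands. I'll count somata exceeding their baseline mean by four standard deviations, and budget on one percentage per mouse.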